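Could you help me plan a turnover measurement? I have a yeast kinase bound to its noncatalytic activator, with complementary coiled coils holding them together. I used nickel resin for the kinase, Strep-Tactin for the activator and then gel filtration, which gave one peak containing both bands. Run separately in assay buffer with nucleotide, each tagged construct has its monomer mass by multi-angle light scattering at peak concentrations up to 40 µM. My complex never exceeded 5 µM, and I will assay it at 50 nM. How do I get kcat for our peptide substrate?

You can use the standard calculation, dividing maximal velocity by the concentration of complex.

That calculation fails when one subunit also forms a stable homodimer. A weak pair such as EGFR/HER2 can remain mixed roughly 1:1 with EGFR homodimers despite coiled coils, two affinity steps and gel filtration. There you would measure composition first, and replace EGFR's dimerization arm to disrupt the homodimer while sparing HER2 binding and phosphorylation. Your constructs, however, are each monomeric far above your working concentrations, so there is no competing dimer to account for.

Proceed as follows.

1. Pool the peak and measure its absorbance at 280 nm against matching buffer. Calculate concentration from the summed extinction coefficients of both tagged chains. Use a protein assay instead if the pool contains nucleotide, which also absorbs there.

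2. Run a time course at 50 nM complex with saturating ATP and magnesium. Choose a linear interval in which less than about a tenth of the peptide is consumed.

3. Halve and double the enzyme concentration. The rate should change proportionally, confirming that detection is not limiting.

4. Measure initial rates at about eight peptide concentrations, from well below Km to several times above it. Keep the temperature constant and subtract blanks without enzyme. If you detect ADP, also account for ATP hydrolysis without peptide.

5. Fit v = Vmax × [S]/(Km + [S]), where [S] is the peptide concentration. Then calculate kcat = Vmax/[complex], since each complex carries one active site.

6. Repeat with independent preparations, and include the uncertainty in protein concentration, because it passes directly into kcat.

Report the result as the turnover of the tethered kinase and activator, stating the buffer, temperature and substrate.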